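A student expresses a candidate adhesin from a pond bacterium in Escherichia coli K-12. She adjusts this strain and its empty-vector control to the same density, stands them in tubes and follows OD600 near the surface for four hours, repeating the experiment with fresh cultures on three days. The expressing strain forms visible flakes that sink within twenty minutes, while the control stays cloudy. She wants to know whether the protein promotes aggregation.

**1. When can standing tubes give a misleading answer?**

They can miss proteins that hold cells together only after close contact, because suspended cells must meet and stick before they sink as clumps. When neither strain clumps, you should pellet both and measure how quickly the intact pellets disperse under gentle rolling before ruling out cohesion.

**2. Does this student need that extra experiment?**

No. Her expressing strain forms flakes that sink within twenty minutes, so encounters in suspension are clearly enough. Settling already detects the behavior she is asking about.

**3. How should she analyze and report her readings?**

For each tube, she can calculate percent settling as 100 × (1 − final OD/starting OD). She should plot the time courses and compare the strains at four hours, giving the difference and its confidence interval, with the three days as replicates. If the difference is consistent, she can report that expression promotes aggregation of suspended cells under these conditions. Direct binding and the protein's natural role remain separate questions.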